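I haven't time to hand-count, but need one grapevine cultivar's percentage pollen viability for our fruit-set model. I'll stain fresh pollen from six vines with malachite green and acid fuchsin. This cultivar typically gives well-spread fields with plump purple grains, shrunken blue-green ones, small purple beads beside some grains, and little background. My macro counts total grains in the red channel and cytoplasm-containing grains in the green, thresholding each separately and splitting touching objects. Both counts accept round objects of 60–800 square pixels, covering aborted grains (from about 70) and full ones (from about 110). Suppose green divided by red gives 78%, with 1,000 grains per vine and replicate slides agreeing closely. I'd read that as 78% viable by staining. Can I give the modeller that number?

Let's see what could move that ratio. With 1,000 grains per vine, counting error is only about 1.3 percentage points each, and well-spread fields with little background should make clumps and threshold noise minor. But replicate slides would agree just as closely if the macro made the same mistake on each, so what is each channel actually counting?

In red, the blue-green aborted grains should be dark, and full grains should show through their stained walls and dense contents. The 60-pixel floor admits both, as it should. In green, anything purple is dark, and that includes those little beads. They may be extruded cytoplasm, but they aren't extra grains. They're round, though, and your splitting step will detach any that touch a grain, so only size keeps them out.

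And there's the snag. Full grains start at about 110 pixels, yet the green count accepts objects down to 60, a floor needed only for aborted grains, which don't belong in that count. We don't know the beads' area, but any above 60 could be scored as viable.

Would that cancel in the ratio? No, because a bead made mostly of fuchsin-stained material may be faint in red and add only to the numerator. Ten such beads per hundred grains would turn a true 68% into 78%. Even if both channels caught them, they'd act as extra viable grains and push the figure up.

So I wouldn't send 78% yet. Raise the green minimum to about 100 pixels and rerun the same images, keeping the red minimum at 60. Then glance at the outlines on a few bead-rich fields to confirm that full grains appear in both counts and beads in neither. Once that holds, give the modeller the recalculated figure as viability by staining.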